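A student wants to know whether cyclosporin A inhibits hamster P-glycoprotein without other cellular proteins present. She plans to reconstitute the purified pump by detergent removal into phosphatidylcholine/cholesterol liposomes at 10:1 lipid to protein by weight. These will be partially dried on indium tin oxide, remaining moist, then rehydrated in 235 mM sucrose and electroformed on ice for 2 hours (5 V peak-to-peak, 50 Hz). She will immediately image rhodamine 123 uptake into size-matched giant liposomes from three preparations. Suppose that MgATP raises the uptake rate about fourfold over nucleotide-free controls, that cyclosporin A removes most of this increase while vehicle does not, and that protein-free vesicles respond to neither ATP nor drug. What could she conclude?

Pumps with their nucleotide-binding domains facing outward can use added MgATP to move rhodamine 123 into the liposome, so faster uptake is the expected sign of activity. The first concern is that drying and electroformation could inactivate the protein. Keeping the film moist and cold limits this, and the fourfold stimulation indicates that enough pump survives. Partial inactivation would lower the absolute rate, but would not create a drug-sensitive response to ATP.

A second concern is passive entry, since rhodamine 123 crosses bilayers, residual detergent can increase leakage, and cyclosporin A partitions into membranes. To explain the result, however, leakage would have to rise severalfold with MgATP and fall again with drug, only in vesicles containing protein. The nucleotide-free controls account for baseline permeability, size matching accounts for surface-to-volume differences, and the unresponsive protein-free vesicles argue against direct effects on the lipid or dye. A contaminating transporter is similarly unlikely to supply so large a signal with this substrate and inhibitor profile in a purified preparation.

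She could therefore conclude that cyclosporin A inhibits ATP-dependent rhodamine 123 transport by reconstituted hamster P-glycoprotein, without requiring other cellular proteins. This supports direct action on the pump in this lipid environment at the concentration tested. It does not identify the binding site or distinguish competition for transport from inhibition of the ATPase cycle, but neither is needed to answer her question.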